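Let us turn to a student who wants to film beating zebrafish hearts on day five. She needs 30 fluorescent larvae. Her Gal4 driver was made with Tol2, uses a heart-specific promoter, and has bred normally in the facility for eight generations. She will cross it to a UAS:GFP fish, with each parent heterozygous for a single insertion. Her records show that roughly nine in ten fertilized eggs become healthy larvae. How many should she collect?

You may remember that Gal4-VPR, expressed everywhere after Tol2 injection, can kill virtually a whole clutch. In that setting you change to QF-VPR or limit expression, because more eggs cannot rescue the experiment. Her driver, however, is confined to the heart in an established, healthy line, so she can keep it and use ordinary genetics. A quarter of the offspring inherit both transgenes. Divide 30 by the product of 0.25 and 0.9, and you get about 134. She should collect around 160 fertilized eggs and sort for green hearts.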